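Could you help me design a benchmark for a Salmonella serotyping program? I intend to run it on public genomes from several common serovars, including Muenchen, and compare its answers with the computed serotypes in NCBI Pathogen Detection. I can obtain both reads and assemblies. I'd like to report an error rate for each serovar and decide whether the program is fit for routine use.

Regenerate your comparison labels before scoring anything. NCBI's calls come from SeqSero2, but running SeqSero2 locally on assemblies changes around one Muenchen call in twenty, most often to Valdosta. That can supply most of a tool's apparent errors. For the genome-similarity tool bettercallsal, expect retyping to remove about three-quarters of the Muenchen conflicts. Version, settings or input type might explain the mismatch, but these are guesses.

1. Run SeqSero2 on reads and assemblies, recording the version and mode. Include every serovar, because whether the others are affected is an open question.

2. Keep the stored label wherever both runs match it.

3. Set aside likely mixtures, indicated by multiple bettercallsal calls and SISTR quality warnings. SeqSero2 can combine antigens from two serovars and name a third.

4. If reads and assembly disagree, the call depends on input or analysis mode. Inspect the antigen genes before changing it.

5. If both give the same new name in an unmixed sample, build a tree of the disputed antigen's genes, such as fliC for Muenchen versus Valdosta. Cluster the core genome MLST (cgMLST) profiles and the pangenome too, with references for both candidates. Look for the disputed genomes to join the same candidate throughout.

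6. Don't settle ties with SISTR's cgMLST label alone. It says Muenchen for genomes that local SeqSero2, bettercallsal and SISTR's own overall call identify as Valdosta.

7. Relabel or exclude a group when local calls, the antigen tree and clustering agree. This rule's reliability is unproven, so retain the original labels in your records. If only genome similarity supports the new name, mark the group unresolved.

Then score the program against the checked labels, listing mixed and unresolved samples separately. Retyping hasn't been shown to improve accuracy against antisera, so report your result as agreement with SeqSero2.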